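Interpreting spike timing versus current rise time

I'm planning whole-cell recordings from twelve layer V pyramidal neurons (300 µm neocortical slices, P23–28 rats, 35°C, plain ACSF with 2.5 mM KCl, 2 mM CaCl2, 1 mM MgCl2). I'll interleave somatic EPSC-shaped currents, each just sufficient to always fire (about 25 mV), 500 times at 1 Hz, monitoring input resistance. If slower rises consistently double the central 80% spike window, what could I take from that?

Let's start with what sets the window: timing jitter is roughly voltage noise divided by the slope at threshold. If we take a rough 0.3 mV of noise, slopes of 2 and 1 mV/ms give standard deviations of 0.15 and 0.3 ms, or central 80% windows of about 0.4 and 0.8 ms. Halving the slope readily gives us a doubling.

With no blockers, could spontaneous synaptic input distort that? Slices in this ACSF are usually quiet, with events of roughly 0.1 to 1 mV arriving at perhaps 1 to 10 per second, against our 25 mV drive. With each lasting around 20 ms, some 2 to 20% of trials would overlap one, usually a small one. The rare large events mostly land in the tails we exclude. Interleaving also gives every waveform the same background, so this input is simply part of the noise that slower rises convert into more jitter.

Does anything accumulate or run down? We have 1,000 ms between stimuli, against a membrane time constant of roughly 10 to 20 ms and a medium afterhyperpolarization of around 100 ms. Slower aftereffects of single spikes should be small and settle early. Five hundred trials take just over eight minutes per waveform, so dialysis or threshold drift could broaden the windows, but interleaving shares that drift, and input resistance and latency over time would expose it.

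So we can take a consistent doubling at face value: for somatic inputs just strong enough to fire reliably, faster rises give about twice the spike timing precision in these neurons. The likeliest explanation is a steeper threshold crossing, possibly helped by less sodium channel inactivation during the approach. Since we adjust amplitude for each shape, the conclusion applies at matched firing reliability under quiet slice conditions.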